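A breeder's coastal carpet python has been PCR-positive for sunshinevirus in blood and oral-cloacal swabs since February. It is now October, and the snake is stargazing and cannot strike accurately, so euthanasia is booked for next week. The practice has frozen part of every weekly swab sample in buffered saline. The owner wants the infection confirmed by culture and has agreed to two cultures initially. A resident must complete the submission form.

After months of sunshinevirus infection, the places with the clearest damage are not the places from which virus grows most readily. Brain usually has lesions but is unproductive in culture, whereas infectious virus continues to be shed.

**1. Which specimens belong on the form?**

The first is the swab with the highest qPCR load. Take several more before euthanasia, then rank them alongside the whole archive. Include the earliest months, because loads fluctuate and tend to fall late in infection. No cutoff is known to guarantee growth, so simply take the best.

The second is a pool of liver and kidney from the necropsy, which yields virus more often than not. Although stargazing points to the brain, culturing it would probably waste half the budget. Send brain and lung for histology.

**2. How should the laboratory handle them?**

It should vortex and clarify the swab fluid and put it through a 0.45 µm filter. It should homogenise the two organs together and clarify that suspension. Each preparation goes onto its own viper heart cell culture, in medium with antibacterial and antifungal agents, and samples from uninfected snakes serve as controls. Staff should passage roughly weekly, watch for syncytia and confirm by qPCR of the supernatant. Leftover fluid and tissue should be frozen.

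**3. What can the resident tell the owner afterwards?**

Growth from the swab shows that the python was shedding infectious virus on the day of sampling, although it does not locate virus in the brain. A negative organ culture does not rule out infection. If neither culture grows, the next step is another high-load swab.

This order of preference rests on few animals, and part of the swab's advantage comes from having many dates to choose from. One taken only on the final day may perform less well.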